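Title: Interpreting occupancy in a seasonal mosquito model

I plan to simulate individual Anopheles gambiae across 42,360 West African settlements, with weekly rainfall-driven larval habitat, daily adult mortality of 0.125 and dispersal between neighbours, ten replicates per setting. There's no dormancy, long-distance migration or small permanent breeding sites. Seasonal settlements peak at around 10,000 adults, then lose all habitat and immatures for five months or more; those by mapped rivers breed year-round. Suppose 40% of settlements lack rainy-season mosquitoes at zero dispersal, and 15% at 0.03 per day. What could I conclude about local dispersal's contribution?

The telling detail is the length of the dry season relative to adult survival. Could a few adults outlast it and restart a population without immigration? At a daily mortality of 0.125, survival over 150 days is roughly two in a billion. Even starting from 10,000 adults, that leaves only about 0.00002 expected survivors per settlement. With no immatures or dormancy, carryover is negligible, so these seasonal populations die out each year and must be refounded from outside.

The comparison therefore measures what you intend. Without dispersal, about 60% of settlements sustain mosquitoes on their own. With dispersal at 0.03 per day, mosquitoes spread from persistent populations, such as those beside rivers, and raise rainy-season occupancy to 85%.

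You can conclude that, in this model, local dispersal restores mosquitoes to a net 25% of all settlements, or about five eighths of those otherwise empty. It makes a large contribution through annual recolonization, but at this rate it still leaves 15% unoccupied.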